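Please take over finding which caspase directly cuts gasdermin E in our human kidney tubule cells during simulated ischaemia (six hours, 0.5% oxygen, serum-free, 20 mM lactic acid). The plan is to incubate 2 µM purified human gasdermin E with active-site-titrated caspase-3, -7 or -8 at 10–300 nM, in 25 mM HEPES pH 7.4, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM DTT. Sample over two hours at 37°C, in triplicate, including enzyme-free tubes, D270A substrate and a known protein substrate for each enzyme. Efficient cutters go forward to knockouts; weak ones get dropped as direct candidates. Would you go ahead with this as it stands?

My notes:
I'll be discarding candidates on the strength of these tubes, so I need a weak result to mean weak cutting in the cells too. Could an enzyme simply die over two hours? Caspase-8 can lose activity as its dimers dissociate at low concentration, but the range reaches 300 nM, and the time course and known substrates should expose a failing preparation. Cleavage at the wrong site or by a contaminant doesn't worry me much either, given D270A and the enzyme-free tubes.

What about 10 mM DTT? It is more reducing than cytosol, but it keeps the catalytic cysteines working, and our model has no reoxygenation step to deliver a large oxidative burst. I see little reason to change it.

The pH is harder to dismiss. My buffer stays at 7.4, while the cells spend six hours at 0.5% oxygen in 20 mM lactic acid. Lactate enters with protons, and high external lactate hinders export of the acid that glycolysis keeps generating. Depending on how the medium is buffered, the cytosol could be well below 7 by the time gasdermin E is cut. Caspases generally slow in acid, but they needn't slow equally, and protonation could alter the gasdermin linker or the surfaces that each enzyme recognises. A poor cutter at 7.4 might therefore be a major contributor at 6.5. My positive controls would look fine regardless, and the knockouts could never recover a candidate I had already dropped.

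I won't run it quite as written. I'll first measure cytosolic pH across the six hours with a calibrated ratiometric probe, keeping the cells hypoxic. Then I'll run the same panel and controls at both 7.4 and the pH reached when cleavage appears, using one MES and HEPES mixture for both. I think acidification is likely and a changed ranking only a real possibility, but the extra tubes are cheap. Only enzymes that are weak under both conditions get dropped.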